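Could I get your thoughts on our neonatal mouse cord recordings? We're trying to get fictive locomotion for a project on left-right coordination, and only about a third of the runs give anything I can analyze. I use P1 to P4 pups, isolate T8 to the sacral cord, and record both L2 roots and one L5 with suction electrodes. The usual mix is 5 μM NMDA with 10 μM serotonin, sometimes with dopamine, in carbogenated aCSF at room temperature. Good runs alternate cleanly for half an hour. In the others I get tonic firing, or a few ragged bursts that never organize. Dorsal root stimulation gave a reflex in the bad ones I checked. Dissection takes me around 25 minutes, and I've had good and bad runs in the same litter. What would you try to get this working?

I'd start by titrating NMDA for each cord. The effective window is narrow and varies between preps, and your reflexes suggest the failures are alive, although reflexes can outlast a healthy locomotor network.

Hold serotonin at 10 μM, start NMDA at 3 μM, and go up in 1 μM steps to about 8, allowing 10 to 15 minutes each, since early ragged activity often organizes.

- If firing stays tonic, wash out and return with 1 to 2 μM less NMDA.
- If bursts are sparse or weak, increase NMDA.
- If bursts are strong but disorganized, raise serotonin to 15 to 20 μM, then try 50 μM dopamine. Make both fresh because they oxidize.

If no dose works, suspect oxygenation or dissection damage next. Dissect in cold, carbogenated aCSF, expose the cord early, and avoid stretching it or nicking the ventral surface. With that care, 25 minutes is workable. Allow 45 to 60 minutes of recovery, and perfuse at 5 to 10 mL/min, ventral side up. Use P1 to P2 pups while troubleshooting, as smaller cords oxygenate better.

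To separate dosing from health, wash a failed cord and stimulate a sacral dorsal root at 2 to 4 Hz for ten seconds. Alternating bursts mean the network works and the drugs need adjusting. These evoked episodes are also a fallback for measuring left-right phase.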